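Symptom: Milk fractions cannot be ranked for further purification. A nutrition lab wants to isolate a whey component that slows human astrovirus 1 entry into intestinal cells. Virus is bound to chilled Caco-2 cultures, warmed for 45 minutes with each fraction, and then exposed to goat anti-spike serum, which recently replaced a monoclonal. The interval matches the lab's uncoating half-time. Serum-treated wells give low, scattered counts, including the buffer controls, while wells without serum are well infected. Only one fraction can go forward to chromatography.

The likely cause is that serum is being added too soon. An uncoating half-time seems a generous allowance for uptake, but virus can remain sensitive to antibody much longer. With astrovirus 1, allow roughly an hour for half-escape from a monoclonal and roughly twice as long for polyclonal serum. A ranking built on sparse counts may send an inactive fraction to the column.

To fix this, establish the timing with the goat serum before spending more whey.

1. Write down the serum dilution and the length and temperature of exposure, and hold them constant throughout.
2. Verify that serum applied before warming abolishes nearly all foci. If it does not, look for weak neutralization or plates that warmed during binding.
3. Using buffer only, apply serum after 0, 30, 60, 120, 180 and 240 minutes, and include wells that never receive it.
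4. At each time, divide the count with serum by the count without it.
5. Make sure warmed samples lie on both sides of 0.5. Extend a curve that is still rising, and add earlier samples if the first is already above half. Some viruses, such as human metapneumovirus, can pass that mark in ten minutes or so.
6. Interpolate the time at 0.5 and adopt it as the warming interval. If no pilot is possible, use two hours provisionally.
7. Rerun the whey samples, normalizing each to wells containing the same sample without serum. The lowest reproducible ratio indicates the strongest delay.
8. Before purification, confirm the leading sample in an antibody-free assay, such as neutral red photoinactivation. Compare fold changes in half-time, since subtracting times between assays does not measure any entry step.

Do not simply double an old interval whenever serum replaces a monoclonal. Few preparations have been characterized, the reason for the lag is unproven, and sera need not always give longer times. Run a fresh curve with each new reagent.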